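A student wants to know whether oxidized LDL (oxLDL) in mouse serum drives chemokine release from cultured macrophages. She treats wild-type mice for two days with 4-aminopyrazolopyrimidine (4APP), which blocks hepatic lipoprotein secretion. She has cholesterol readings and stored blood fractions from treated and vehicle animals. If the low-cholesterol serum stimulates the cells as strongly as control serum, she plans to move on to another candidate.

Total oxLDL is approximately LDL concentration multiplied by oxidation per unit of LDL, and cholesterol tracks only the first factor.

**1. If her treatment halves LDL, how much oxLDL might remain?**

Nearly all of it could remain. Oxidation of the remaining LDL can roughly double, giving 0.5 × 2 = 1 relative to vehicle. Equal chemokine release would then be no reason to dismiss oxLDL.

**2. What should she measure before deciding?**

She should assay equal volumes of plasma, protected at collection with EDTA and antioxidants, using E06 antibody for oxidized phospholipids and an antibody against apolipoprotein B (apoB). Native and oxidized LDL serve as standards. Depletion means that oxLDL per mL falls beyond assay error and vehicle variation. E06/apoB describes only oxidation per particle.

**3. What if the total has not fallen?**

She should reduce oxidation too, for example with mice lacking the oxidase Nox2, comparing drug with vehicle within each genotype. Evidence for this approach is limited to brief dosing in C57BL/6 mice, so she must measure oxLDL again.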